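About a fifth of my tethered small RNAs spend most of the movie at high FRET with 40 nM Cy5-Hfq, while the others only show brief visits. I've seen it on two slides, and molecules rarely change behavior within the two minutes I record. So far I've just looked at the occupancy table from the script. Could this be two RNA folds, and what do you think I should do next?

Yes, two slowly exchanging folds is my best bet, although occupancy alone can't establish that. The other candidates are RNA heterogeneity, especially in the 3′ U tail that Hfq grips, and surface effects. A single fold could also bind Hfq in two modes, one lasting longer than your movie.

First, look at about 30 raw traces from each class. Check for single-step bleaching, comparable total intensity and anticorrelated donor and acceptor changes, which will screen out aggregates and fluorescent junk. Then compare dwell times. Long unbroken events suggest a stabler complex, whereas short gaps suggest faster binding.

Next, record a field, strip Hfq with a high-salt wash, confirm that it has left, and add it back to the same molecules. If different RNAs become the stable binders, suspect two binding modes. If the same ones do, the difference lies in the RNA or its surroundings.

To test folding, heat the RNA to 90 °C for a minute or two without magnesium, and compare snap cooling with slow cooling, adding magnesium afterward. A shift in the proportions with unchanged kinetics within each class would be good evidence, especially with two bands on a native gel but one on a denaturing gel. If the fraction won't move, gel purify the RNA, then try another tether position or passivation.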